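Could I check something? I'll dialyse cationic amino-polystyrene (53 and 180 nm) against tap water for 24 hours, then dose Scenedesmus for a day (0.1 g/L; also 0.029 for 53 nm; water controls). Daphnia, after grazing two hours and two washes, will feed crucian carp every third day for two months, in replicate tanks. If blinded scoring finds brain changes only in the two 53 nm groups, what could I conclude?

Your comparison depends on the sizes staying distinct, and tap water could promote clumping by screening the particles' charge. However, its ionic strength is usually only several millimolar, generally too low to destabilise strongly cationic latex. Clumping that erased the size difference would also tend to make the groups respond alike. Light scattering after dialysis and storage would confirm the starting sizes, while later attachment to algae is part of the exposure route.

Soluble additives are another possible cause, but dialysis, two feeding transfers and washing should leave very little to reach the fish.

Dose matters more to your wording. At 0.1 g/L the sizes match in mass, and 0.029 g/L of 53 nm particles matches the 180 nm surface area. The small-particle groups still start with roughly 39 and 11 times as many particles, and transfer through Daphnia may differ.

You could conclude that food-chain exposure to the 53 nm particles causes brain changes under conditions where 180 nm particles cause none detectably. This supports a size-dependent effect that greater administered mass or surface area cannot explain. It would not establish greater toxicity per particle, or entry into the brain, which would need tissue measurements.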